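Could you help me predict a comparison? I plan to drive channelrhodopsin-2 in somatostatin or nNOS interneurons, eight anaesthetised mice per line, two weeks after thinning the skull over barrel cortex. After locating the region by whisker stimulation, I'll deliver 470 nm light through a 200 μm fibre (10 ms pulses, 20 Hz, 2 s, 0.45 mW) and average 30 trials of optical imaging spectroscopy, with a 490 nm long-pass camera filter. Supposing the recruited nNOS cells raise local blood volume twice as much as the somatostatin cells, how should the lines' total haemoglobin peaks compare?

Imaging spectroscopy was developed largely on sensory responses in rodent cortex. It assumes that haemoglobin dominates the changes in detected light, and that a scattering model with an assumed baseline haemoglobin concentration describes the light paths. Both your lines offer that kind of tissue under the same window, so modest calibration errors should scale their responses similarly. What you have added is blue light and an opsin.

The stimulus could contaminate the images. Your filter rejects most of the 470 nm light, but fluorescence from any YFP tag would pass, and could differ between lines. Extra light would tend to read as less haemoglobin. However, it ends with each pulse, whereas the vascular response lasts seconds and will probably peak near or after the end of the train. Any artefact should be recognisable as an abrupt, stimulus-locked step, and you can exclude those frames.

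Blue light can also warm tissue and dilate vessels without an opsin. A shared dilation would compress the ratio: one half the size of the somatostatin response would turn 2 into about 1.7. But your 20% duty cycle gives only 0.09 mW on average, assuming 0.45 mW is the pulse power, or 0.18 mJ per train. Warming should be roughly a tenth of a degree or less, and direct dilation is likely to be small beside the driven response.

Finally, the signal favours superficial tissue, so a response confined to deep layers would be underestimated. Dilation normally spreads up penetrating arterioles to the surface, though, so differences in cell depth are unlikely to hide a twofold effect.

I would expect the nNOS total haemoglobin peak to be about twice the somatostatin peak, measured as change from baseline in equivalent regions around the fibre. That ratio will be more reliable than the absolute micromolar values.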